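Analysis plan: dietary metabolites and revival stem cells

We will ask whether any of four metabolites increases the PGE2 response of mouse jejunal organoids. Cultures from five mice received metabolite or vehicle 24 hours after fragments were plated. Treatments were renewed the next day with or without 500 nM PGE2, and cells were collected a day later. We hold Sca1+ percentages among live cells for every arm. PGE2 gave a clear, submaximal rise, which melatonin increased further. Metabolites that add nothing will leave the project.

The first consideration is whether a null result would be interpretable. It would be doubtful if dosing had begun around Day 3, when the spontaneous YAP activity that follows plating is fading. A compound that only prolongs that activity can then look inert, even though PGE2 still induces Sca1. These cultures were dosed at 24 hours, well inside the active period, and the melatonin arm shows that potentiation was detectable. The standard factorial analysis therefore applies, with no additional cultures.

Technical wells will be averaged within each mouse. For each metabolite and mouse, we will compute (combination − PGE2 alone) − (metabolite alone − vehicle), in percentage points. We will report the five values, their mean and its 95% confidence interval, and correct significance tests for the four comparisons. Dead-cell fractions will appear alongside.

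A consistently positive interaction will send a metabolite forward for confirmation by Clu expression. If the interval excludes a useful increase, we will record no meaningful enhancement at the tested concentration and drop the metabolite. Wide intervals will be called inconclusive.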